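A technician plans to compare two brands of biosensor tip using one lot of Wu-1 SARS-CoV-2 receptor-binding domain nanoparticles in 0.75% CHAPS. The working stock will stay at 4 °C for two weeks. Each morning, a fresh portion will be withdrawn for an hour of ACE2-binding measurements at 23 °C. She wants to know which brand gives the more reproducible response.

**1. When would handling temperature threaten such a comparison?**

It would do so during a warm hold. These particles start losing binding inside a week at 35–40 °C in this buffer, and that drift could be blamed on the tips. A trimer used to build them melts at roughly 37 °C there, well short of the published 49 °C. Because detergent effects vary with the laboratory reporting them, anyone planning warm work should first melt their own material with and without CHAPS.

**2. Does her schedule carry that risk?**

No. Ancestral particles in this formulation retain both binding and size for four weeks at 2–8 °C and at 22–27 °C. Her storage and assay temperatures fall within those ranges, and she needs only half that time.

**3. How should she proceed?**

She needs no new buffer or extra stability work. She should store and assay as planned, run both brands daily with her usual controls, and choose the one with the lower coefficient of variation.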